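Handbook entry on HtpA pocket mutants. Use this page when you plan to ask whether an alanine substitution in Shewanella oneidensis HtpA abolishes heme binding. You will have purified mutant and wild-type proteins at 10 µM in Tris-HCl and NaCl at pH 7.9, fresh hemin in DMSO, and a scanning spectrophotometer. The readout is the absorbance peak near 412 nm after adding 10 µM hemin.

1. Run each protein with and without 5 mM fresh dithiothreitol, because this reductant speeds up and enlarges wild-type HtpA's peak.
2. Start hemin-only and protein-only controls simultaneously for both conditions, since backgrounds can drift.
3. Incubate dark at 20 °C, scanning at zero, 30 minutes and hourly for six hours. Without reductant, even wild type looks negative for over four hours, and a mutant's timing could differ.
4. Buffer-correct the spectra and subtract both age-matched controls to isolate binding.
5. Compare mutant with wild type only after completing both time courses.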